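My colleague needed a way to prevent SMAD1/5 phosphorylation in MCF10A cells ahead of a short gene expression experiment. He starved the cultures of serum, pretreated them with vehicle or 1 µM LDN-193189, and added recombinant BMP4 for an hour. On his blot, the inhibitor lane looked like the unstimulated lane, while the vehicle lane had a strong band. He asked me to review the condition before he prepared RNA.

The condition is suitable, and he can use it as it stands.

My first check was which ligand drives the phosphorylation. When it is TGF-β, LDN-193189 leaves part of the SMAD1/5 signal behind, possibly because inhibited ACVR1 continues to hold the substrate near active TGFBR1. Such experiments need a little SB-431542 as well to clear the remainder.

He stimulated with BMP4, however. That ligand acts through BMP type I receptors, which LDN-193189 inhibits directly, and it does not rely on TGFBR1. A return to baseline is therefore the expected outcome, and his blot can be read at face value. A TGFBR1 inhibitor would contribute nothing to this block.

I advised him to keep the dose at 1 µM, match the solvent across wells, and retain his unstimulated and BMP4-plus-vehicle controls. He should normalize the phospho-SMAD1/5 band to a loading control and confirm the pattern in independent cultures, as for any blot. He can then collect RNA, using ID1 induction as a convenient check that the treatment worked.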